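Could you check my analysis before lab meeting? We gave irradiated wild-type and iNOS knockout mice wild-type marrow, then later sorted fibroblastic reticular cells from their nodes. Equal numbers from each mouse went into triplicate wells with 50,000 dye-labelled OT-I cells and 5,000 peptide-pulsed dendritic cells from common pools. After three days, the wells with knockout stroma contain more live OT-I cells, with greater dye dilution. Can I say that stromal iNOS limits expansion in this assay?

Every well began with the same 50,000 T cells, put there by pipette. That settles the concern I would otherwise have about these chimeras. In a living, irradiated iNOS-deficient host, inflamed nodes may fail to retain circulating lymphocytes, so specific counts can mislead until swelling has been checked against unchallenged and unirradiated controls. Your responders had no node to enter or leave. Recruitment cannot explain their numbers, and your ordinary comparison is appropriate.

Average the triplicates so that each stromal donor contributes one value. Compare log live OT-I counts between genotypes, including experiment day as a block if you ran several batches. Back-transform the difference to give a fold change with its confidence interval. Show the dye profiles alongside it, since they indicate that extra division contributes to the higher yield.

If the interval lies above one for knockout over wild type, go ahead and say that stromal iNOS limits expansion in these cultures. Keep the claim to the assay, as you propose, because coculture can overstate the suppression that occurs in an animal.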